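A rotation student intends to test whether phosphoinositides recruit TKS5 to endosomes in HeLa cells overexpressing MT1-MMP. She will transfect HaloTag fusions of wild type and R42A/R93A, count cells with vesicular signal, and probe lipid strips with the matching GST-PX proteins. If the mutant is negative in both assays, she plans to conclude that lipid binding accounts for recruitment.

**1. Would two negative results justify her conclusion?**

No. Endosomal recruitment requires association with the cytosolic tail of MT1-MMP, and this mutant loses that association as well as lipid binding. Her results would show only that an intact PX domain is needed.

**2. What should she add, and what should she expect?**

She should add each single mutant and test all four proteins for strip binding, MT1-MMP co-immunoprecipitation and localisation. R42A will fail on strips but keep the association and most recruitment. R93A will retain most strip binding but lose the association and recruitment. Counting positive cells can overlook the modest R42A reduction, so she should measure intensity in segmented endosomes, matching expression of both proteins.

**3. Which result most changes her interpretation, and what should she decide?**

R93A matters most, because it binds lipid and still fails to localise. PI3P does contribute, as she can test by depleting it acutely and following wild type against vehicle. She should drop the lipid-only conclusion and use R42A to study lipid binding and R93A to study the partner.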